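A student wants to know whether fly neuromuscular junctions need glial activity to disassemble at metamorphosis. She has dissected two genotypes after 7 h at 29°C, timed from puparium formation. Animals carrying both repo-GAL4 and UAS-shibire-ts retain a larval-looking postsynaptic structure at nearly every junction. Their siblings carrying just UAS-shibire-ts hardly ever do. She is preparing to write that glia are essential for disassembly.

**1. What else could produce her result?**

The groups differ in the driver chromosome as well as in shibire expression. A repo-GAL4 stock can, unaided, stall half or more of junctions at this stage and temperature, even while UAS-only animals look normal. Most of her effect could therefore occur without shibire. It is unknown whether GAL4, its insertion site or linked variants are responsible. The evidence is narrow and stocks may differ, so she must measure her own baseline.

**2. How should she run and analyze the experiment?**

She should start three crosses together: driver × UAS-shibire, driver × background strain, and UAS-shibire × background strain. If space is tight, other tissues can wait, but the driver-only cross cannot.

She should rear everything at 18°C, transfer white prepupae to 29°C together, and examine muscle 4 in segment A3 at 7 h. Continuous Dlg around boutons, without filopodia, counts as postsynaptic arrest. At least two distinct, linked boutons in the HRP channel count as presynaptic arrest. These scores stay separate because their baselines can differ.

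For each score, excess arrest equals the experimental proportion minus the higher control proportion. Its confidence interval should treat junctions as clustered within animals. This difference is not the share of dismantling that glia perform.

**3. What should she do if the driver-only animals show frequent arrest?**

She should backcross or change drivers, because extra dissections cannot widen the gap between a high baseline and 100%. Gliotactin-GAL4 is a candidate, and she should test it alone early. Agreement from an independent driver with little background arrest would support a glial role, provided developmental landmarks exclude general delay.

She can also image glial processes at 2-5 h, before most withdraw. Lingering processes do not demonstrate a shibire effect, however, because they can accompany arrest caused by the driver alone.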